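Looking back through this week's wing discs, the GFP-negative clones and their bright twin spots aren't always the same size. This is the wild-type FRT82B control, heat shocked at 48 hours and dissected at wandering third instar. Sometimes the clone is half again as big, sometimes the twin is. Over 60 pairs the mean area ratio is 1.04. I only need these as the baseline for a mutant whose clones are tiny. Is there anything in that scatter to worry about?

No, that sounds like a normal wild-type control. A mean ratio of 1.04 over 60 pairs is about what you'd hope for, and differences of half again in either direction are ordinary. The two sister cells and their descendants divide at slightly different times, occasionally lose a cell, and end up in areas with different apical cell sizes. One extra division or death early on is enough to leave a visible difference three days later. What would matter is a consistent advantage to one side, and you aren't seeing that.

For the comparison, plot the log2 of clone area over twin area, so that equal advantages in either direction sit symmetrically around zero. Averaging raw ratios pushes the mean slightly upwards (1.5 and 0.67 average to 1.08), which could account for your 1.04 by itself. Show the individual pairs, but use a mean per disc or larva for the statistics, since clones in one animal aren't fully independent. Sixty pairs from ten or so discs is plenty against a mutant with tiny clones.

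Go ahead with the mutant using the same heat shock, staging and measurement rules, ideally with a few controls alongside. Find the bright twin spots first and then look for their partners, recording any twin that has no clone beside it. Otherwise you'll miss the most severely affected clones and underestimate the phenotype. Report those lone twins as a separate percentage for both genotypes, because a zero can't go on the log plot. Check through the whole stack before calling a clone absent, as dying cells often drop basally.

If many mutant clones have vanished, dissect a batch about 48 hours after heat shock and stain for cleaved Dcp-1 to help separate slow growth from elimination. The control itself doesn't need repeating because of this scatter.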